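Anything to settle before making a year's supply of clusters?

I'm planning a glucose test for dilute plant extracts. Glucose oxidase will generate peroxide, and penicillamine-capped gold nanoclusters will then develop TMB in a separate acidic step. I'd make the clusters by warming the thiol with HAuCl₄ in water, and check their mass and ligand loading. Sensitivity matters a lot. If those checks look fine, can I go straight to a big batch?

Test the synthesis pH first. Glutathione-capped gold clusters are about 30 times more active toward TMB when grown at pH 10 instead of the unadjusted 2 or so, and mass and ligand loading don't reveal it. Penicillamine may or may not behave similarly, but finding out takes only a day or two.

Make small lots at the natural pH, pH 6 and pH 10, adding NaOH before warming. Purify them, match their measured gold concentrations, and record initial slopes at 652 nm at one acidic assay pH. Scale up an adjusted lot if it's several times quicker, and otherwise use your original recipe.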